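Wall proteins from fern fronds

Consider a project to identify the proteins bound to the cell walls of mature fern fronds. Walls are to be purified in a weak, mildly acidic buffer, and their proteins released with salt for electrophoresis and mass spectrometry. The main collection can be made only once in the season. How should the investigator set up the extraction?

The customary approach is to grind with DTT and leave pigments to the desalting step, but both safeguards can fail. Wall extracts of five-week-old Marchantia tips, prepared at pH 4.6, become dark brown or nearly black with DTT present and remain so after a 10DG column. For ferns, this is a risk to check ahead of the main collection.

Begin with a small preparation of the oldest fronds in the ordinary buffer. If the extract is pale and contains good protein, retain that buffer.

If it darkens, start again with fresh tissue, adding 10 mM TCEP, 20 mM DTT and about 1% polyvinylpolypyrrolidone (PVPP) before grinding. In Marchantia, these three additives together give usable, light brown extracts, with TCEP a probable but unconfirmed reason. Alongside, grind portions with 20 mM and 30 mM DTT without TCEP, holding PVPP, timing and final pH equal. Also include the full mixture without pH correction, and measure its acidity. Run each in duplicate through salt extraction. For the main collection, choose a condition that stays pale and provides enough protein with reproducible bands.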